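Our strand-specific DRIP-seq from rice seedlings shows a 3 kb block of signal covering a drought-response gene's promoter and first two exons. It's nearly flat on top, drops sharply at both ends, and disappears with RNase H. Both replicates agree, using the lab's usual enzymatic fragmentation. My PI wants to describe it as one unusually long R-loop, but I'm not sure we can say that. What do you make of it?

Your caution is justified. That shape most likely reflects restriction fragments: S9.6 pulls down a whole fragment wherever the hybrid sits within it. RNase H sensitivity confirms hybrids, but not their length.

- Overlay your enzymes' cut sites first. If they match both edges, the digest probably set the boundaries.
- To narrow the location, repeat with sonication or enzymes that cut inside the block, then tile qPCR amplicons every 300 to 500 bp, keeping the RNase H control.
- For sharper boundaries, resequence using mung bean nuclease (start at 5 U per 100 µl, overnight at 37°C), then cleanup and sonication. It cuts R-loop junctions while largely sparing hybrids, whereas S1 can shift the edges.
- If signal stays broad, it could still represent shorter R-loops at different positions in different cells. Measuring individual lengths needs non-denaturing bisulfite footprinting with long reads (SMRF-seq), allowing for plant cytosine methylation, which blocks conversion.

For now, I'd write "a 3 kb region of RNase H-sensitive RNA:DNA hybrid enrichment."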